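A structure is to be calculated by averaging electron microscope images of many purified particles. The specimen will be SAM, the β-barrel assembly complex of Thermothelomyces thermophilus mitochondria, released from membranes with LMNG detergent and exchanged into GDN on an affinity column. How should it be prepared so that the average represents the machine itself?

Keep 200 mM arginine in every buffer from extraction through affinity elution. The reasoning starts with averaging, which reinforces any feature that aligned particles share. In ordinary detergent buffers, T. thermophilus SAM forms artificial dimers. A consistently placed partner is reinforced just like real structure, so collecting more images can simply sharpen the artifact. It follows that you should change the particles going in, and early arginine enriches this complex in unpaired copies. Since enrichment can leave pairs behind, size the concentrated complexes on a nondenaturing blue-native gel, and image when intact singles prevail.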